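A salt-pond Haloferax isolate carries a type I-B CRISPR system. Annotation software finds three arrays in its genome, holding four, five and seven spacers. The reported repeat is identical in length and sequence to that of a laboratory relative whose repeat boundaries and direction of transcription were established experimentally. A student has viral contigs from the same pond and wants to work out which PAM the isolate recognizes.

A spacer is copied from invading DNA beside a PAM. If the copied segment occupies positions 1 to L on the spacer-matching strand, a type I PAM lies immediately before position 1. Aligning independent targets there preserves the motif while unrelated bases average out.

Suppose software leaves k repeat bases on each spacer's 5′ end, as can happen in short arrays. Each matches the target about one time in four, adding roughly 0.75k mismatches. The apparent start also moves k bases upstream, swallowing the PAM.

That error requires the reported repeat to be k bases too short. Here it equals an experimentally established repeat from end to end, so k is zero and the spacers stand as annotated.

The student should therefore orient them by the relative and search the contigs, excluding CRISPR arrays. She should extend hits to full spacer length, filter mismatches, remove redundancy, and plot ten bases from each side on the matching strand. A motif adjoining the 5′ end for several independent spacers is her candidate PAM, pending an interference assay.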